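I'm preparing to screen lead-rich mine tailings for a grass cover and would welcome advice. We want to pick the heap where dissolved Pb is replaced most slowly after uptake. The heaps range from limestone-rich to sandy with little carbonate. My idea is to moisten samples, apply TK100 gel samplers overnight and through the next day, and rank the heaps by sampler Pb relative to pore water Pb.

Start with Chelex instead. TK100 gives around three to ten times higher Pb readings in heavily contaminated soil, and weak buffering may enlarge the gap. If tailings behave similarly, that could reorder your heaps, so a single correction factor is unsafe. Before trusting TK100 here, or faulting it, calibrate both samplers in a stirred, pH-buffered Pb standard, then pair them on the tailings and measure pH at each face. A gap with acidification at TK100 favours Chelex. Keep TK100 for Sr and joint Sr and Pb isotope measurements, and choose your heap from the Chelex ratios.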